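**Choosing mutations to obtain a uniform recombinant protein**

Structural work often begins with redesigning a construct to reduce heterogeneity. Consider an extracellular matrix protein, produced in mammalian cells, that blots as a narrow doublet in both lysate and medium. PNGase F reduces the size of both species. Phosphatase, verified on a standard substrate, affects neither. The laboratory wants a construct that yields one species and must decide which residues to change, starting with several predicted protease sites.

The choice of mutations depends on correctly identifying the difference between the species. Here that identification is incomplete, because a doublet can persist through each enzyme separately and disappear when they are combined. Mutating protease sites could therefore waste a round of cloning on a difference caused by phosphate.

The mechanism is uncertain. N-glycans may mask the change in migration, or phosphate may become accessible only after deglycosylation or unfolding. A standard substrate tests for neither effect. Evidence for the behavior is narrow, and each protein needs a direct check.

**Prepare the digests.** Collect lysate and medium with protease inhibitors, avoiding phosphatase inhibitors. Denature each in SDS and add nonionic detergent to protect the enzymes. From each, set up a mock reaction, two single-enzyme reactions, and a combined reaction. Deglycosylate first, then supply phosphatase and its cofactors, keeping all other conditions equal. Run each set in neighboring lanes on a gel suited to the deglycosylated size.

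**Read the spacing.** The design decision rests chiefly on the combined reaction compared with PNGase F alone. Assess every pair separately, since cellular and secreted doublets may have different origins. Accept a merger only if the remaining band contains approximately the signal of both. A phosphatase-dependent merger should also fail when that enzyme is inhibited.

**Choose the construct.** When PNGase F suffices to merge a pair, examine the N-glycosylation sites. When phosphatase is required, whether alone or after PNGase F, phosphorylation is the probable cause. The digest does not locate the residues, so map them by mass spectrometry and test site mutants. When the pair withstands complete treatment with both enzymes, cleavage sites, O-glycosylation sites, and alternative start codons become reasonable targets, although resistant phosphate is still possible.

Even a single band does not guarantee a uniform product, because some phosphorylation causes no shift.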